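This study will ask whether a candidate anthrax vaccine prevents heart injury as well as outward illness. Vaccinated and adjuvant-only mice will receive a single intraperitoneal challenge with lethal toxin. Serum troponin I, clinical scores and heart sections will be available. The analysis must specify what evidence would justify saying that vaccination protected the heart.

**Primary comparison.** Troponin will be compared between arms at about 24 and 48 h, regardless of appearance, with a 6–8 h collection where feasible. Each time will include identically bled, vehicle-challenged controls. We will use venous blood, because puncturing the heart can introduce troponin.

**Rationale.** Some mice release cardiac markers while outwardly healthy, then return to baseline by the time they sicken, although their hearts are damaged. Sampling at illness could therefore make both arms look uninjured and conceal any benefit.

**Timing check.** The decline after 36 h is not seen in every laboratory. A small time course in unvaccinated mice will establish whether ours show it. If they do, the early sample becomes primary. Otherwise both times remain, with 72 h added if values are still rising and humane endpoints permit.

**Interpretation.** Neither an unremarkable routine section nor a normal late value will count as protection. We will claim reduced injury only where adjuvant-only mice exceed vehicle controls and vaccinated mice have lower troponin than adjuvant-only mice at that same hour.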